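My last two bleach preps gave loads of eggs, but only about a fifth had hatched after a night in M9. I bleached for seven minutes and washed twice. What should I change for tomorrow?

Shorten the bleach and wash more. Seven minutes can kill embryos that still look normal, and two washes may leave enough hypochlorite to damage them overnight.

Tomorrow, rinse well-fed gravid adults free of bacteria and resuspend them in 3.5 ml water. Add 0.5 ml of 5 M NaOH and 1 ml of plain 5 to 6% bleach. Check the label, since an 8% bottle needs only about 0.65 ml. Shake or vortex briefly every minute and watch under the dissecting scope from two minutes on. Stop when most adults have broken open, usually at four to five minutes. Don't wait for every fragment to disappear, because bleaching continues during the spin.

Immediately fill to 15 ml with M9, spin at about 1,000 g for 30 to 60 seconds, and remove as much liquid as you can. Wash four times with at least 10 ml, fully resuspending the pellet each time. Have the M9 open and the centrifuge balanced before you add the bleach.

Poor aeration is the next possibility, so hatch at no more than about five eggs per microliter, with 3 to 5 ml in a 15 ml tube, rocking at 20°C for 16 to 20 hours. At 15°C, one night may simply be too short.

As a check, put about 100 washed eggs on a seeded plate. If they hatch there but not in the tube, look at crowding, aeration or residual bleach, and make fresh M9. If both hatch poorly, the damage happened during the prep, so take another minute off. You should get around 90% hatching.

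If you can't afford another failed prep, also let 30 adults lay on a seeded plate for two hours and then remove them. That gives you a couple of hundred reasonably synchronized animals without bleach.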